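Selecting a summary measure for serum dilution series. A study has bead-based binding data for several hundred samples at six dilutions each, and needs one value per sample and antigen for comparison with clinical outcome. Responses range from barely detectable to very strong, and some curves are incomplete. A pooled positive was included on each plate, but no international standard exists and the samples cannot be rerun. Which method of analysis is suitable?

I would use the area under the curve of background-subtracted signal against log dilution. It gives every sample a value, including weak responders and curves without plateaus, where EC50s are unreliable. It also preserves height, which EC50 discards. On some bead assays, sera plateau at very different heights, so EC50 can overrate low curves even when they are complete.

1. Calculate it by the trapezoidal rule over the same dilution range for all samples. Interpolate isolated missing points, and flag missing ends or hook effects.
2. Divide by the pooled positive's area for that plate and antigen to reduce plate variation.
3. Analyze it as a continuous variable, log transformed if skewed, with a small offset for zeros.

Area compresses the strongest responses when they saturate, but flattening alone doesn't show that, so overlay the unscaled curves. If plateaus differ widely, keep the area. If many share one ceiling and the pool was titrated, interpolate arbitrary units from its fitted curve instead, using each sample's in-range dilutions. Endpoint titers suit comparison with older studies but are coarser. Choose before looking at outcomes.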